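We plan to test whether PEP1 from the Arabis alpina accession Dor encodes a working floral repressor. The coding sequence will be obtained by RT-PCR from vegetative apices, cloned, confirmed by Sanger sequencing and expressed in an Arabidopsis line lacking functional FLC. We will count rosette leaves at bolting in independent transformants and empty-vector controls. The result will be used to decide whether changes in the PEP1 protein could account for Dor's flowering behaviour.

A construct made from the commonest clone of one PCR could test a minor protein and attribute its activity to the whole accession. Dor has two copies of PEP1 exon 1 joined to common downstream exons, and the forward primer decides which coding sequence prevails among clones. One primer chiefly recovers a variant representing only about a quarter of the transcripts in vegetative apices. Neither extra clones nor extra transformants would repair that choice, so the inserts will be settled first.

1. One cDNA preparation will be divided between two reactions with the same reverse primer and different forward primers. We will first try placing the second forward primer just upstream of the start codon, where both transcripts probably carry its site.

2. Both products will be sequenced directly, from a shared exon backwards through the first codons, to locate differing bases and mixed peaks.

3. Because we expect two forms, we will clone both products and read 29 clones from each, enough for a 95% chance of detecting a form present at 10%. Tallies will remain separate, and rare clones will be kept, especially those with distinctive UTRs.

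4. We will sequence the genomic locus and about 10 kb upstream, assign each form to its first exon and set apart any splice variants.

5. To estimate transcript shares, we will try 5′ RACE from a shared exon, which avoids a gene-specific forward primer. Apices and leaves will be processed separately because their proportions differ.

6. Each coding sequence will be expressed from the same promoter, and leaf counts will be compared with the controls among lines confirmed to express the transgene.

If the main form delays flowering, we will conclude that Dor encodes a working repressor, whatever the minor form does. If only the minor form delays it, or neither does, we will pursue the protein changes as an explanation.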